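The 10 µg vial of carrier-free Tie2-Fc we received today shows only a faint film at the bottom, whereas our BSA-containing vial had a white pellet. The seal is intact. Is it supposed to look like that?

Yes, that's normal. Ten micrograms of protein is barely visible and often dries as a thin film. The white pellet in your other vial was mostly BSA.

Spin the vial briefly before opening, then reconstitute as the datasheet directs, typically with 100 µl of sterile PBS for 100 µg/ml. Rinse the liquid over the lower walls and leave it for about 15 minutes with occasional gentle swirling, without vortexing.

Carrier-free protein sticks to plastic when dilute, so keep the stock concentrated and freeze single-use aliquots in low-binding tubes at -80 °C. Add 0.1% BSA to working dilutions if your application allows, but leave it out for plate coating or amine coupling.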